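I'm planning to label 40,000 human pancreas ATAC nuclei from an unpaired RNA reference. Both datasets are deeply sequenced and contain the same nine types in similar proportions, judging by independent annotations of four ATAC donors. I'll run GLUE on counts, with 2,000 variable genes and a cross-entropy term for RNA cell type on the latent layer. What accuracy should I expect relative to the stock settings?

Most people would worry about types missing from the reference, but your annotations show the same nine on both sides.

What catches my eye is that the extra training signal comes entirely from the source data, while the benefit is wanted in the target. Such a signal can tidy the source without helping the target at all. The likely reason, still unproven, is that it arranges the space around differences that the other measurement doesn't reproduce.

Your RNA alpha, beta and delta cells could thus form beautifully distinct clusters while more ATAC nuclei land beside the wrong one. From the plot, you'd think you had improved things.

Expect accuracy to be no better, and probably worse. Most integration methods gain nothing clear from an added RNA classifier, and GLUE happens to be especially prone to harm, even on shared types. I can't give you the margin for pancreas.

I'd drop the term, integrate, and then fit a 30-neighbor classifier to the RNA embedding. To measure the margin, run with the term's weight at zero and at several positive values, keeping the seeds and neighbor readout fixed. Pick the weight on two annotated donors and score ATAC balanced accuracy, meaning average recall per type, on the remaining two. Stay at zero unless the gain is larger than the spread between runs.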